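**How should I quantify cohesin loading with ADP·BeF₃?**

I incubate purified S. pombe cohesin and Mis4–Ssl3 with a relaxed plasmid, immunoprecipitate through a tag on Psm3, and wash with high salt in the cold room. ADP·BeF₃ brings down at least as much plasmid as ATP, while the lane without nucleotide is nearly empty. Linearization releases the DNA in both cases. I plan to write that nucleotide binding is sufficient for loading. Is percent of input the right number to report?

**Best answer**

Bands like yours arise because two different states can retain a plasmid. With ATP, cohesin completes loading. With ADP·BeF₃, it stalls in a gripping intermediate, with DNA enclosed between the loader and Smc3 (your Psm3) but not yet in the main ring. Salt disrupts the electrostatic contacts, yet the channel stays shut in the cold. Circles remain and linear molecules escape, so your digest cannot tell the states apart. Your entire analog signal could be intermediate.

Prolonged warmth in high salt removes that state, so repeat the experiment as follows, treating every condition alike.

1. Stop the reactions in cold buffer with 750 mM NaCl and capture at 4°C. Leave nucleotide and analog out of this and all later buffers.
2. Wash cold for a few minutes each, once at 750 mM NaCl and three times at 500 mM.
3. Divide the beads equally in 500–750 mM NaCl. **Hold one half at 32°C for 60 minutes** and the other on ice.
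4. Keep both supernatants. Wash again in cold high salt, rinse at about 100 mM NaCl, and elute.

Completed loading, as a percentage, is 100 × 2 × DNA in the warmed half ÷ total input. Compare it with the no-nucleotide value. Report the iced half separately as total salt-resistant entrapment. The gap estimates the intermediate, although it includes any loaded complexes lost on warming.

Expect most of the ATP signal to stay and the analog signal to approach background. Verify that cohesin is still on the beads, that released plasmid is intact, and that linearization frees the surviving DNA.

An hour works for fission yeast proteins but is not an established optimum. Run a time course with your preparation, and choose a point where the analog signal has flattened and the ATP signal remains. A few minutes may not be enough.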